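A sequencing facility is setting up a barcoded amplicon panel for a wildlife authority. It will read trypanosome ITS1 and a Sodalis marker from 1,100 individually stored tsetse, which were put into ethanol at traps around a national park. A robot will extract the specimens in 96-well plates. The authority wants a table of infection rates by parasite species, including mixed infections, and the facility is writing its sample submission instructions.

Those instructions should request the head with proboscis and no abdomen. To see why, trace a read back to its source.

Any intact template can produce reads, whether it came from an established parasite or from a partly digested meal. The sequence identifies the species but cannot distinguish those origins.

Let q be the small probability that a meal contains trypanosomes, and f the days between feeds. Each day, about q/f of flies pick up such DNA. If it remains for w days, about q × w / f carry it at capture. Reported windows are up to eight days for abdomens and just one for heads. Taking q = 0.03 and f = 3 gives about 8% against 1%. A host carrying two species can also leave an apparent mixed infection. Deeper sequencing cannot repair either error, so the remedy comes before extraction.

1. Log each fly's site, species, sex and wing fray.
2. Use a separate clean blade to take off each head and proboscis, and retain the remainder.
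3. Freeze in liquid nitrogen, crush and purify on column plates, eluting in roughly 60 µL.
4. Amplify ITS1 and the chromosomal Sodalis haemolysin target, including blanks. Confirm by tsetse PCR that negative wells contain amplifiable DNA.
5. Keep Sodalis, T. vivax, T. congolense and T. brucei in the analysis. This tissue supplies all four, and T. brucei is considerably commoner in it than salivary gland dissection predicts.
6. Tabulate single and mixed detections by site and fly species.

Label the table as head positivity. It overlooks infections restricted to the midgut, can include the latest meal and does not show that a fly could transmit. The windows come from early work with ITS1 PCR, and a more sensitive panel may see residue for longer. Sequence matched abdomens for one plate to gauge the tissue difference, treating abdomen-only detections as either residue or immature infection.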